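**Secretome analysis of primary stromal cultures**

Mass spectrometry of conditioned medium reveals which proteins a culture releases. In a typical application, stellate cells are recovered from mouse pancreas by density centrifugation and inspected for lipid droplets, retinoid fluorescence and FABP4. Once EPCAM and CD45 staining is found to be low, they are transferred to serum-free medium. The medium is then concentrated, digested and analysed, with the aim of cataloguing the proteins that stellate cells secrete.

Such cultures can satisfy all these criteria while containing roughly one-third mesothelial cells, whose products enter the same medium. The proportion is poorly established and must be measured locally. At collection, stain a parallel well for mesothelial GPM6A and fibroblast SCA1, and assay Msln and Upk1b against Dpt by qPCR. Where mesothelium is appreciable, condition fresh medium using cells sorted as SCA1-positive and retinoid-positive, with F4/80, CD31 and CD45 excluded. Verify that the mesothelial markers have fallen before attributing any protein to stellate cells.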